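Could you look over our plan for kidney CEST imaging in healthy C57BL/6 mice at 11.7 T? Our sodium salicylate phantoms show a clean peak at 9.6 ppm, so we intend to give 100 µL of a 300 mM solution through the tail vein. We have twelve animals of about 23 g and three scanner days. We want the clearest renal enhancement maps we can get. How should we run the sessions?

The usual approach is to inject whatever shows up best in the phantom, but a phantom cannot tell you how much reaches the kidney. I would make aspirin DL-lysine your lead agent. Aspirin is silent at 9.6 ppm until deacetylated, yet blood and liver esterases turn it into salicylate within minutes. Delivery then appears to matter more than activation. Expect a faster rise and roughly 15% renal contrast, where equimolar sodium salicylate gives nearer 5%.

1. Dissolve aspirin DL-lysine in sterile water at 300 mM, about 98 mg/mL, just before use. Your 100 µL bolus will supply roughly 240 mg/kg of aspirin, so confirm that the mice tolerate this high dose.
2. Assign some animals to 300 mM sodium salicylate. The evidence for the threefold gain is thin, and this group will show whether it holds for you.
3. Acquire a B0 map, unsaturated references (M0) and baseline images at ±9.6 ppm. Saturate at 6 µT for 3 seconds, with a 10-second repetition time.
4. Inject intravenously and alternate the offsets for 60–70 minutes. Both agents peak at 30–40 minutes, so stopping early would hide their difference.
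5. Calculate ST = 1 − Mz(+9.6 ppm)/M0, where Mz is the saturated signal, and subtract the mean baseline ST.
6. Reduce motion fluctuations with a moving average of about 20 images. Shorten the window if it distorts the rise in your pilot curves, and check that muscle stays near baseline.

Aspirin's weaker albumin binding may explain the gain, but that idea is untested. If mechanism matters, add T1 correction and a lysine-only control. Tissue mass spectrometry can check for 2,5-dihydroxybenzoate, a minor metabolite whose 8.5 ppm signal overlaps slightly. Spend your first scanner day comparing the two agents, because that choice is likely to affect your maps most.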